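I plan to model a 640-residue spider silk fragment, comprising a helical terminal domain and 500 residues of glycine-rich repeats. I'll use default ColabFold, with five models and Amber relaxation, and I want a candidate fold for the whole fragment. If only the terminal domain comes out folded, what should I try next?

Start upstream, because your predictor depends on a search to supply its evidence. Wherever that search returns little, the output can look structureless whether or not the molecule is.

Here, MMseqs2 may align the terminal domain and leave the repeats almost bare, probably because it suppresses compositionally biased matches. All five models would inherit the gap, and you might discard a region that folds.

Before calling the repeats coil, count the non-gap sequences at each position. Then search the unmasked fragment with Jackhmmer against UniRef90, small BFD and MGnify, starting at 50% query coverage and 20% identity. This can recover hundreds of times more sequences, though the evidence comes from one protein. Merge the hits, confirm that the repeats gained depth, and predict again. If one topology recurs, keep it as an alignment-dependent hypothesis to test.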